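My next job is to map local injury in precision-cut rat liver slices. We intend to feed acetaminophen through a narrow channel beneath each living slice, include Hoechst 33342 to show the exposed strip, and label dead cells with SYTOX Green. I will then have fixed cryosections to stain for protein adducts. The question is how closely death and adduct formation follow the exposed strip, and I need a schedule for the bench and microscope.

One imaging session after the antibodies would be convenient, but it could cost me the strip. In fixed tumor cryosections, both of these dyes, applied while the tissue was alive, spread to every nucleus on hydration. Washing, overnight paraformaldehyde and sucrose do not prevent it. That isn't established for liver, but I should plan for it and photograph the Hoechst before any liquid touches a section.

I will borrow the tumor conditions as a starting point:

1. I will add 16 µM Hoechst to the channel for the final 2 hours of exposure.
2. I will apply 0.5 µM SYTOX Green for 1 hour, wash, and image the labeled face of the whole slice. My death measurement comes from here, since the reliability of dry-section counts is unsettled.
3. After fixing and cryoprotecting, I will cut serial 14 µm sections across the strip.
4. I will photograph them dry, with no buffer or mountant, including both the Hoechst band and the tissue edges.
5. I will stain those sections or their neighbors for adducts.
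6. I will match the images by tissue shape and take the center of the dry band as the channel position. Matching by adduct signal would assume my answer.

The overlay is workable, though I have no established accuracy to quote for it. Hoechst also travels sideways in living tumor tissue, roughly half a millimeter in two days, so I shouldn't blame every soft edge on wetting.

To see how liver behaves, I will image a spare section dry, wetted, and after the full protocol, using identical settings and no nuclear counterstain. Its neighbor will stay dry. Spreading or fading confined to the wetted section would implicate wetting without revealing the mechanism. A band missing from the outset would send me back to delivery and processing. If the band survives everything, later batches can be imaged in one session without DAPI. For this batch, every section gets photographed dry.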